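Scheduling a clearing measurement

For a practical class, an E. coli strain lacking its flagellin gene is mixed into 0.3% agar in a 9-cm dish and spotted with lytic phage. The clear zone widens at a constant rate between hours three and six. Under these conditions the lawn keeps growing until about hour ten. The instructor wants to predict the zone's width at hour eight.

Predicting that this zone will close again would be a mistake. Such closure occurs when a chemotactic front swims toward attractant left unconsumed by killed cells, and it makes extrapolation from small swim plates unsafe. This strain has no flagella, so leftover attractant cannot steer it inward. The ordinary calculation applies. Fit a straight line to width against time, and add two hours of widening to the six-hour value. The standard dish is sufficient. Keep the forecast within the lawn's growth period, since many phages spread more slowly once growth stops.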